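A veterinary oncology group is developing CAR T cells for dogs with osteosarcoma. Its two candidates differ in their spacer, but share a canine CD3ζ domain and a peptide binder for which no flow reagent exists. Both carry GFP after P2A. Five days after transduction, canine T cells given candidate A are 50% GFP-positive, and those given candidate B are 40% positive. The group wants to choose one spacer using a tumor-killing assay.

A P2A-linked marker can accumulate even when the receptor encoded on the same transcript does not, and this can affect just one of two closely related constructs.

**1. Why is plating equal numbers of green cells insufficient?**

It equalizes transduced cells, whose CAR content is still unknown. If B has almost no receptor in this vector, it will kill poorly, and the group may discard a spacer that would work in another format. The cause and frequency of such failures are unsettled, so each final construct needs checking before normalization.

**2. How can the group measure a receptor it cannot stain?**

It can blot for the cytoplasmic region of CD3ζ, using an antibody confirmed to recognize the canine protein. Wash and lyse about five million cells per candidate, along with untransduced cells from the same dog. Include a known expressing CAR and GFP-free versions where available. Load equal protein on a reducing gel and try the antibody near 0.2 µg/mL. Detect GAPDH with a separate host species and fluorescence channel, since small CARs can overlap it.

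Native CD3ζ should appear around 16 kDa throughout. The CAR is a larger band confined to transduced samples, at roughly 0.11 kDa per residue plus glycosylation. A far larger product may be uncleaved CAR-GFP. Using unsaturated images, divide each CAR-to-GAPDH ratio by its GFP fraction, here 0.50 or 0.40. This index is approximate, lacks a validated threshold, and does not demonstrate surface display.

**3. How does the blot decide the next experiment?**

With similar indices, bring A to 40% using untransduced cells and set effector-to-target ratios from GFP-positive counts. With substantially different indices, report any functional comparison as confounded. A weak or absent CAR band despite good GFP and native CD3ζ is an expression failure, and a higher cell dose cannot make the test fair. Sequence the plasmid and remove the GFP cassette. If expression and killing return, compare both candidates without GFP, or in another common format that is verified afresh.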